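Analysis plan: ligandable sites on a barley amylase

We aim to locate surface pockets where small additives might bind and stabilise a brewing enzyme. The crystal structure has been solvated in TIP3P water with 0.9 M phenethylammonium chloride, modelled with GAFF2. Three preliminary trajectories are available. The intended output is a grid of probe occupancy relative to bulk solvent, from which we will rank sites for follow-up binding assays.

Occupancy maps build up as probes leave the solvent, visit the surface and return. Reading them directly assumes a well-mixed reservoir. Aromatic probes may instead gather in stacks, even when they share a charge, depleting that reservoir and distorting the ranking.

We will therefore first calculate ring-centre radial distributions and cluster sizes from the preliminary runs. Persistent stacks with a pronounced 3.5–6 Å peak will trigger the following changes. Otherwise, the model will stand.

1. Each probe will carry a chargeless dummy site at its ring centre.
2. Dummy pairs will interact through U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], with Rmin = 12 Å and ε = 0.0001 kcal/mol.
3. All Lennard-Jones terms between dummies and other atoms will be zeroed.
4. Maps will use only frames collected after mixing, once the stacking peak is gone and the distribution plateaus near one.

Support for these settings comes from a different probe in one force field, so we will adjust them if that check fails. We will also note that the repulsion may suppress simultaneous occupancy of a pocket by several probes.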